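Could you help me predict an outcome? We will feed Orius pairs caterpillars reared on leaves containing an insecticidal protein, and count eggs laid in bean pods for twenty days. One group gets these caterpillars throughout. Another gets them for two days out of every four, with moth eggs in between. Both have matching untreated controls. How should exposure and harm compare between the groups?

Your groups will face the same food after unlike preparation, and an organism's response often depends on where it has just been. One Bordetella respiratory mutant grows in defined broth after a passage on the matching agar, but not straight from blood agar, for reasons unknown.

For your bugs, the relevant preparation is the egg diet. One group will approach the caterpillars well nourished and the other chronically hungry, so milder harm in the first could be mistaken for tolerance conferred by good food.

Expect the alternating bugs to eat only about a third as many caterpillars per period. They can largely wait for the eggs to return, probably on reserves. Multiplying 0.3 by half the time puts likely exposure near 15% of the continuous group's. Harm may well be smaller, but needn't vanish or scale with dose. Offer both groups equal numbers, count survivors at every change against predator-free dishes, and keep continuous feeding as your worst case.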